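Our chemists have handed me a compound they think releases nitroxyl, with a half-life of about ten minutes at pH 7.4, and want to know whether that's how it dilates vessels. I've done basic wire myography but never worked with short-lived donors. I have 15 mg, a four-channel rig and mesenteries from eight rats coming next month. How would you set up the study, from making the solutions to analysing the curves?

I'd compare scavenger sensitivity against Angeli's salt (nitroxyl) and DEA/NO (NO). Use two rats for range finding and six for testing.

Store dry 1 mg portions. Make stocks daily in ice-cold 10 mM NaOH if your compound is base-stable, otherwise dry DMSO. Include 26 µM EDTA in the Krebs, since without it cysteine can fail to inhibit even Angeli's salt.

Normalise second-order arteries and preconstrict to 50% with U46619. Run control, L-cysteine (3 mM, 3 minutes), carboxy-PTIO (200 µM, 15 minutes) and ODQ (10 µM, 30 minutes). Add half-log doses from 1 nM to 30 µM every 90 seconds, checking against single doses because decay distorts cumulative curves. Use fresh rings for reference donors, vehicle and compound decomposed for two hours.

Compare fitted pEC50 and maximum by repeated-measures ANOVA, with rats as n. A fall in either counts as inhibition. Inhibition by cysteine and ODQ, but not carboxy-PTIO, supports nitroxyl without proving it. A negative result is informative only if cysteine inhibits Angeli's salt. Have your chemists confirm release by phosphine trapping.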